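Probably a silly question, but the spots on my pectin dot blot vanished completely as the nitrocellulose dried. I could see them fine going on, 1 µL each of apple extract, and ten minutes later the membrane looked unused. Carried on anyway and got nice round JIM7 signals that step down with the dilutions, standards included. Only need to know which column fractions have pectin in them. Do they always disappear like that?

Yes, that's normal. What you saw was wet nitrocellulose, which turns opaque white again as it dries, and the tiny amount of pectin left behind is invisible. Round JIM7 signals that step down with dilution, standards included, show that the blot worked, so go ahead and pick your positive fractions. Next time, a light pencil grid drawn before spotting will help you keep your place.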